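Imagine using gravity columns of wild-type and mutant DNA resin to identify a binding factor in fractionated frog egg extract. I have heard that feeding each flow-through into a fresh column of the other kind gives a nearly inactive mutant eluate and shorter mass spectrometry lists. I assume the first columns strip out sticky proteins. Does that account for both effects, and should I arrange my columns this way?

Ordinarily you would subtract parallel eluates, risking a factor that binds both resins. If wild-type resin captures fraction w and mutant resin fraction m, crossing cuts control capture from m to roughly m(1 − w), while wild-type recovery becomes w(1 − m). Large w and small m thus explain the quiet control.

Shorter lists don't follow from this. Sticky-protein removal is plausible, but so is richer input on less resin, which needs no crossing. Compare both rounds on small, equal columns, and cross if background or control activity falls with most wild-type activity preserved.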